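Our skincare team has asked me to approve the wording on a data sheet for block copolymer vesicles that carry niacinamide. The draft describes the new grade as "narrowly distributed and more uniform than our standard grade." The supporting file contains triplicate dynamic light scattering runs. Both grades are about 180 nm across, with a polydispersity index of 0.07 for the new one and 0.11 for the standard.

Neither claim follows from this file. Large particles dominate the light signal, so 0.07 can conceal a broad population mixed with small spheres, and the standard grade might really be tighter. Taking the square root would not give me a trustworthy width either. I will request transmission electron micrographs of both grades to see what shapes are present, plus small-angle X-ray scattering fitted with a vesicle model. I will compare the fitted radius standard deviation divided by the mean, accepting roughly 15% as relatively narrow. Until then, the sheet should list only the diameter and index.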